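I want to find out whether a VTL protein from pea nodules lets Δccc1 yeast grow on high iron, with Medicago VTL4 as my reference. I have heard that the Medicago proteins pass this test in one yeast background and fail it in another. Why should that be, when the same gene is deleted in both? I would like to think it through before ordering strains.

The effect itself is clear: VTL4 and VTL8 partially rescue Δccc1 in DY150, a W303 derivative, and give no rescue in BY4741. The reason is unknown. Perhaps the strains' different salt tolerance feeds indirectly into iron handling. Or perhaps the proteins work in both, and the iron dose is too severe or too gentle to expose a modest benefit in BY4741.

I can choose a strain without settling that. Any BY4741 negative would be inconclusive until repeated in DY150, so I will order DY150 Δccc1 and compare my pea construct with empty vector on 5 mM FeSO4.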